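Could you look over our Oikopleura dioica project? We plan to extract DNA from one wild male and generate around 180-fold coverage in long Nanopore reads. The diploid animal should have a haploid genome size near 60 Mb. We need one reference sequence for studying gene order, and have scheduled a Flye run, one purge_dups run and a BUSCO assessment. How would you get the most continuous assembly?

Plan to remove haplotig reads and reassemble repeatedly if your single purge leaves too many of these duplicate allelic contigs. With data like yours, doing so eventually leaves none flagged, and contiguity typically climbs during the opening rounds. A purge only takes contigs away, so it can undersell your reads.

Use LAST with last-split to place each read uniquely on the unpurged assembly. Set aside reads on contigs that purge_dups flags, and give the rest to a fresh Flye run. Keep going until the flags are gone, checking the depth cutoffs each time because coverage will fall.

Hold on to every version. You want the best compromise between long contigs and few duplicated BUSCOs, with no appreciable completeness loss, and that may be a middle round.

Nobody has shown that this beats re-purging and joining, so also re-purge your original draft and score it identically, before joining anything. Keep that draft unless your chosen round is better. Finally, map the full read set. If joins lack spanning reads or new regions show twice diploid depth, step back a round or restore those reads. Otherwise, start your gene order analysis.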